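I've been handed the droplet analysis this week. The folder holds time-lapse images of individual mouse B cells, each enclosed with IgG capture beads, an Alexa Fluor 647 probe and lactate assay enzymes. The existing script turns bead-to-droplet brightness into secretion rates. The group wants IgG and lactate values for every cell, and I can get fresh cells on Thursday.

These readings arise as probe gathers on beads, so they depend on the dye surviving. With lactate mix present, many B cells can destroy it throughout their droplets, and my ratios could conceal that. On Thursday I'll run cells with and without mix, first scoring whole-droplet loss as 100 × (first intensity − lowest later intensity) / first intensity. Above the occupied, mix-free median plus three standard deviations, I'll mark IgG unmeasurable and report that fraction. Dropping those cells favors low lactate producers, so if they're numerous, I'll take population IgG from the mix-free run.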